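Counting macrophages in a mouse's inflamed abdominal cavity is meant to reveal how well these immune cells migrate. Yet animals with impaired migration can have normal counts, possibly because slower arrival is offset by slower departure. The size of any population reflects both, so it cannot measure either alone.

**Exercise**

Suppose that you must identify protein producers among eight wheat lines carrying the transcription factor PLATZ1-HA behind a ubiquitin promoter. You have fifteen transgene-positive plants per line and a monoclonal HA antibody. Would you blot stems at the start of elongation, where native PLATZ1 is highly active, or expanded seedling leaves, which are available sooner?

**Solution**

A blot is also a head count, and will understate arrivals wherever residents disappear quickly. The tissue is the cavity, synthesis is arrival, and degradation is departure. Whereas the mouse count can conceal a defect, a leaf blot can invent one. PLATZ1-HA is probably degraded by proteasomes there, so productive lines can look negative.

Choose the stems, including their nodes. It is a particular fact about PLATZ1-HA that it accumulates there and in shoot apices. Compare all lines at one stage against nontransgenic stems, leaving siblings to set seed. Follow up transcript without protein by treating the line's living leaf protoplasts with 50 µM MG132 or DMSO, sampling at zero, two and four hours. A band seen only with MG132 points to proteasomal loss.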